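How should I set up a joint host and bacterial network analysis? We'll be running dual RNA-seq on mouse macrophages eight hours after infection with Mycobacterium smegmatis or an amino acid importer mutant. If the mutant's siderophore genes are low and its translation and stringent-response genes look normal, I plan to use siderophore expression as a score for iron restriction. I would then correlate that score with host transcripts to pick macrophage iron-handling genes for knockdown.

Your score can reflect iron only if the bacteria are able to respond to it. In macrophages, an amino acid uptake mutant can stop inducing genes generally, with no warning from translation or stringent-response transcripts. Test whether yours does before fitting the network, or you could choose host genes to explain an iron difference that isn't there.

Transform both strains with an anhydrotetracycline-inducible fluorescent reporter and make sure it works in broth. In separate infected wells, add inducer or vehicle at one hour and at eight, using an exposure that gives a clear wild-type signal. Label all bacteria independently, image ten or more fields per sample, and compare the proportion responding between strains at each time. Resolve any wild-type failure, or a mutant that never lights up, before going further.

If only the mutant's response fades between the two times, regard its defect as general, report the lower siderophore transcripts, and drop them as an iron score. If both strains still respond at eight hours, fit the network and follow up the host iron-handling candidates.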